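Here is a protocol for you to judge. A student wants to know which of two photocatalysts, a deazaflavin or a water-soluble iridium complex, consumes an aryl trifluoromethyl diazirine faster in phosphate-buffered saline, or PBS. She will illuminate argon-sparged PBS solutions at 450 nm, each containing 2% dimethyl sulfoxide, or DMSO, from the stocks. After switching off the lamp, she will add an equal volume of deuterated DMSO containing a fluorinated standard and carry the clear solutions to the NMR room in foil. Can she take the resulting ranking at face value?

Start by asking what surrounds the catalyst while the light is on. Here it is PBS with 2% DMSO, which is the medium she wants to know about.

Why do I ask? Because one deazaflavin converts this sort of diazirine less well when it is illuminated in 1:1 DMSO/water. A reaction that takes roughly five minutes in PBS is still slightly unfinished at fifteen. Screen that catalyst in half DMSO and you underestimate what it does in buffer.

Now, her NMR tubes will certainly contain about half DMSO. But that solvent arrives after the photochemistry has ended, and the samples then stay dark. It cannot change how much probe the catalyst has already consumed. As for the 2% present under the lamp, that same deazaflavin reaches complete conversion with it there.

So she does the ordinary calculation. She divides each diazirine integral by the standard's integral, divides again by that ratio in the dark control, and subtracts the answer from one. She should run the protocol as written and rank the catalysts at exposures short of full conversion.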